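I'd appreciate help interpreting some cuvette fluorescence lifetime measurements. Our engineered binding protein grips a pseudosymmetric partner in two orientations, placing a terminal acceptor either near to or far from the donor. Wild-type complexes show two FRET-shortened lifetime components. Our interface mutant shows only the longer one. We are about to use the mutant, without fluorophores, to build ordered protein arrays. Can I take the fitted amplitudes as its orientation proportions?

Reading amplitudes as populations is standard, but yours describe mutation and dyes combined. Even a terminal acceptor can destabilize the near orientation, sparing both wild-type components while making a weak mutation appear complete. That orientation could still dominate your arrays.

Measure the mutant with and without fluorophores by one independent technique, such as NMR if each orientation gives assigned, quantifiable signals. Ideally include both wild-type forms. For each near fraction f, calculate f/(1−f), then divide labeled by unlabeled to obtain the dye bias. Design the arrays around the unlabeled mutant's fraction, treating it as unknown until measured.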